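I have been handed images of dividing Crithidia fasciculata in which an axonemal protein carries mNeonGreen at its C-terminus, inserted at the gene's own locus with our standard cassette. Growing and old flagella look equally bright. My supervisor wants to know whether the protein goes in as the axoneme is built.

So far I only know that the fusion enters early. In Trypanosoma brucei, C-terminal tagging can erase a late protein's preference for old flagella while leaving it correctly localised, perhaps by replacing the regulatory 3′ untranslated region (UTR) or disturbing binding. That evidence covers just two related proteins, so I must check Crithidia directly.

I'll make an N-terminal mNeonGreen line that keeps the native 3′ UTR, then compare background-subtracted intensity per micrometre between flagella. Equality in both lines supports early entry. If only the N-terminal line favours old flagella, I'll suspect late addition and stain untagged cells with an antibody.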